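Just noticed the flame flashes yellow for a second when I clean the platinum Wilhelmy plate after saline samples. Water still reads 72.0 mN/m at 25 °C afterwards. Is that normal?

Yes, that's normal. The yellow flash is sodium from traces of saline left on the plate, and the flame shows even tiny amounts. Your 72.0 mN/m is just what pure water should read at 25 °C, so the plate is clean and wetting properly.

Rinse it well with ultrapure water before flaming, since flaming removes organics much better than salt. Then heat it to a red-orange glow for a few seconds, let it cool and carry on measuring.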